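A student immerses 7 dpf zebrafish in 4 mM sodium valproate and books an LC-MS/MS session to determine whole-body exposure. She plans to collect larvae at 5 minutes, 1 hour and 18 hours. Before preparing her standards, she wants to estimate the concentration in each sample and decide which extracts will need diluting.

**1. What would a quick prediction of "highest overnight, close to 4 mM" get wrong?**

It would probably miss both order and scale. Valproate is mostly ionized, so expect only about 1–3% of the bath, or 40–120 µM. Uptake and elimination can also change during exposure, making roughly 1 : 3 : 1 a better planning ratio for her three samples. The quick overnight estimate could be well over tenfold too high.

**2. How should she prepare the assay?**

She should make standards in larval matrix covering tissue levels of about 4–400 µM, using extract concentration = tissue concentration × pooled mass / extract volume and a density of 1 g/mL. She should not dilute the overnight extract in advance, since it may be as weak as the first. A dip-and-wash control will reveal carryover, which could rival either signal.

**3. How can she tell whether her larvae follow this pattern?**

Evidence from different labs is mixed, so she should add 30-minute, 3-hour and 8-hour samples and repeat on three days. If levels fall, she should check the final bath concentration, pH, larval health and metabolites before crediting metabolism.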